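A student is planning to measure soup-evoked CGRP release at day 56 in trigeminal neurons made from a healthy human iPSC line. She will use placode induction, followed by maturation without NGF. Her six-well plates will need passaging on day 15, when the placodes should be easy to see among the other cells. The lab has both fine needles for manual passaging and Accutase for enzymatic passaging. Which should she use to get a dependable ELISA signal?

Most people would pick placodes with needles to maximize the neuronal share. But over a fixed collection period,

CGRP collected = neuron number × fraction expressing CGRP × release per expressing neuron.

Picking can enrich for neurons, yet it collapses the second factor, because CGRP largely disappears once the neighboring flat cells are gone. Passaging everything keeps that fraction high and preserves the soup response, so purity is a poor trade. She should lift the whole well with Accutase, replate on Matrigel at 200,000 cells/cm², and accept a mixed culture.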